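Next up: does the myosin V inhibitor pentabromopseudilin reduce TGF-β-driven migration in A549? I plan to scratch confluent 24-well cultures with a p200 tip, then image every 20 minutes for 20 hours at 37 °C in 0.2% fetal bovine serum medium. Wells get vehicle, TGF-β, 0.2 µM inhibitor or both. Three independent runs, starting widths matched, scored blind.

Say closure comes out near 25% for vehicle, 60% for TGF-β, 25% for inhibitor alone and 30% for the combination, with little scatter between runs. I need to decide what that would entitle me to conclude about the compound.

The obvious reading is that pentabromopseudilin blocks most of the migration induced by TGF-β. TGF-β adds 35 percentage points of closure without the compound and only 5 with it, a reduction of about 85%.

Scratches also fill by division, so could I be looking at growth inhibition instead? For that, most of those 35 points would have to come from TGF-β making cells divide. A549 cells take roughly a day to double in full serum, and mine will be confluent, in 0.2% serum, for only 20 hours. TGF-β also tends to slow their growth, which is the wrong direction for this explanation. Finally, the inhibitor alone leaves closure at the vehicle level, so any effect on baseline growth or health is too small to register in this assay. Division cannot plausibly account for a 30-point drop.

The migration reading holds. With those numbers across three blinded runs, I could conclude that 0.2 µM pentabromopseudilin largely suppresses TGF-β-driven migration of A549 cells while leaving basal closure unchanged.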